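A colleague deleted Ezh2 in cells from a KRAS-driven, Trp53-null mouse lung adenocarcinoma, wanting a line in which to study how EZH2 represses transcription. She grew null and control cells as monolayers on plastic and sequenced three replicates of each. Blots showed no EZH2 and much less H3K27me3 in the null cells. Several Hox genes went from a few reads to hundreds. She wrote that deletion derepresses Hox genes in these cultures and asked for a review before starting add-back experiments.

Her reading is sound. Expecting Hox induction becomes misleading when this tumor model is grown as tumoroids or sampled directly from mice. Hox genes stay silent there after deletion, and null tumoroids hold on to H3K27me3 at their promoters. Her cells grew as monolayers, where Hox derepression is the expected response, and her claim concerns only those cultures.

The ordinary checks are also satisfied. The blots establish the knockout independently of the RNA data, and hundreds of reads represent real expression, so the fold changes are not just ratios of background counts. She can finish the standard null versus control analysis and report the Hox genes with their counts and adjusted significance values. She needs no organoid experiment to support that statement.

The add-back should go ahead in the same cells, with the induced Hox genes as readouts. If their repression depends on methylation, wild-type EZH2 should lower their expression, and a catalytically inactive mutant expressed at a similar level should leave it high.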